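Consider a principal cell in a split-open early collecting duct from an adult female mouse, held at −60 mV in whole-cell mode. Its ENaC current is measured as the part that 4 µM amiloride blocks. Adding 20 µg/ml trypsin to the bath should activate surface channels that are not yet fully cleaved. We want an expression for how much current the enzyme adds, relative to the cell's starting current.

Read trypsin-treated and separate mock-treated cells at the same fixed time, three minutes after switching solutions. To see why, cycle amiloride throughout and divide each amiloride-sensitive current by its value at −1 minute:

R(t) = ΔI(t)/ΔI(−1) = 1 + u(t) + a(t).

Here u is spontaneous run-up and a is trypsin's contribution. The response usually peaks within 3–5 minutes and fades while u grows, so waiting for a plateau loses signal and accumulates drift. Mock cells have a = 0, so they estimate 1 + u. For each treated cell, therefore:

a(+3) ≈ R(+3) − mean mock R(+3).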